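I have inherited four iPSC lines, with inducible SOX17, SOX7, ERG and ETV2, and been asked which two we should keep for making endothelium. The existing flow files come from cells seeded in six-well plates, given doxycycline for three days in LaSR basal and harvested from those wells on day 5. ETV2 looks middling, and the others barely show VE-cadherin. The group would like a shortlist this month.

I can't shortlist from these files, because nobody passaged the cells or varied the medium. Sparse replating alone can take SOX17 from almost nothing to nearly half VE-cadherin-positive. Undisturbed ETV2 cells can go from about a third converted in LaSR basal to nearly all in plain DMEM/F12.

My main experiment will therefore cross medium with handling. Each line gets LaSR basal, mTeSR and plain DMEM/F12, with growth factors and maintenance medium held constant. I won't add insulin to the DMEM/F12, since it lowers ETV2 conversion. I'll induce at about 10% confluence and also near confluence, which suits ETV2. On day 2, I'll lift half the wells with Accutase and reseed at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. The rest stay put, and uninduced controls run alongside.

The case for replating rests mostly on one SOX17 line, and its mechanism is unknown. Adding sparser and denser replatings, otherwise identical, will show me what density contributes.

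Smaller adjustments follow. I'll compare three, four and five days of induction and titrate doxycycline, expecting to need at least 500 ng/mL. If CD31 lags, I'll add 25 ng/mL FGF2 from day 2. With SOX17 it mainly supplies that marker, which VEGF and EGF hardly do, but I can't assume it rescues unpassaged wells. Then I'll compare E8 and TeSR for maintenance, expecting E8 to do better.

I'll score VE-cadherin, CD34 and CD31 separately, since they can disagree. I also need yield per starting cell, which is (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells).

Winners must work in a second line and show acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α. I'll drop a factor as ineffective only if it is demonstrably expressed yet stays low across media, densities and induction lengths.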